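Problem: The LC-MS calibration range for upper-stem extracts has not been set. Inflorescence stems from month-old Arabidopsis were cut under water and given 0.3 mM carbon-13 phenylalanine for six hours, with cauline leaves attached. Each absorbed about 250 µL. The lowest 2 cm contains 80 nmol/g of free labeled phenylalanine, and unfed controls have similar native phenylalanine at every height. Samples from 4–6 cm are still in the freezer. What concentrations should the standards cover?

The usual estimate subtracts normal lignin consumption from absorbed label and spreads the remainder over the stem, which can overshoot the upper free pool a hundredfold. The 75 nmol absorbed is only a ceiling.

Likely cause: The lignifying base meets the feed first and removes phenylalanine from the xylem. Extra supply also seems to speed lignification, so unfed rates understate the loss. Neither brisk uptake nor uniform native pools show that label travels evenly.

Remedy:

1. Divide the measured basal value by 20–30, which predicts about 3–4 nmol/g here.
2. Center the standards near 4 nmol/g in tissue equivalents, spanning roughly 0.2–100. Cover tens of nmol/g for unlabeled phenylalanine too.
3. Rinse and extract consecutive 2 cm pieces from a few identically fed stems, measure both forms, and adjust the range before thawing your samples.

Limits: Capture at the base is inferred, and the ratio is known for only one growth stage, dose and duration. Repeat step 3 whenever you change these, the precursor or the genotype.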